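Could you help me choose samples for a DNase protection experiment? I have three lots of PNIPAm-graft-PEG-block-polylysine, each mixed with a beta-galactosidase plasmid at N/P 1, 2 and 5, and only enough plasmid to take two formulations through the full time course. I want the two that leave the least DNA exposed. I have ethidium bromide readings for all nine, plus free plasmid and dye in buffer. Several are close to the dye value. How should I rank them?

The natural first move is to subtract the dye value and pick the lowest two. However, these polymers can themselves suppress ethidium fluorescence by around 25%, so an apparent zero may conceal exposed DNA, and unequal quenching could reorder your candidates. That percentage is uncertain, so measure it for each formulation.

Repeat the plate with nine polymer-plus-dye blanks, matched for lot, concentration, buffer and handling. Rank by 100 × (polyplex − its own blank)/(free plasmid − dye alone). Confirm binding on a gel, then take the two lowest into your DNase experiment.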